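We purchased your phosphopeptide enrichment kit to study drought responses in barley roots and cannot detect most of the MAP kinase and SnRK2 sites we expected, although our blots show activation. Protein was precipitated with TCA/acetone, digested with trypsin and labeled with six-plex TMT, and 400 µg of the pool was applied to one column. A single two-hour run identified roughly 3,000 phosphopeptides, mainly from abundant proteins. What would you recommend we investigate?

We would investigate sampling depth first. About 3,000 phosphopeptides is reasonable for one run of TMT-labeled root material, and scarce kinase peptides can easily be missed despite a clear blot signal.

Start with your existing data. If more than about 80% of identified peptides are phosphorylated, enrichment is selective. Confirm that your barley database contains these kinases and that the search allows phosphotyrosine, multiple phosphates and two missed cleavages. Activated MAP kinase loops carry both phosphothreonine and phosphotyrosine. Check also that trypsin yields suitably sized peptides around your sites, and use Glu-C if it does not.

For the next preparation, enrich 1 to 2 mg of pooled peptide, within column capacity, and separate the eluate into 8 to 12 high-pH fractions. Enriching the flow-through again can recover additional sites, since TMT-labeled phosphopeptides can escape capture even when selectivity is high. If your column is Fe-NTA, compare the supplied loading buffer with 0.5% acetic acid (about pH 3) on a small split of the pool. Milder loading may retain more, but needs checking on each resin. If selectivity was low, wash the protein pellet more thoroughly and repeat the desalting, since root phenolics and other metabolites can interfere. Harvest at the peak of activation on your blots and freeze immediately.

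If you mainly need a defined list of sites, targeted PRM with heavy synthetic phosphopeptides is the better route. Spiking these before enrichment in one aliquot and afterward in another also distinguishes poor recovery from poor detection, provided they are TMT-labeled like the sample. Should the standards recover well while the endogenous sites remain undetectable, immunoprecipitate the kinases before digestion.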